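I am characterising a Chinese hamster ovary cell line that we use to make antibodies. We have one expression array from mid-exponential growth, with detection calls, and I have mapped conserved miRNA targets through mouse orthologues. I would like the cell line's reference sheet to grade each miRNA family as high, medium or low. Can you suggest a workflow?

Replace your three grades with two, "candidate active" and "no repression detected", before calculating anything. Depressed targets hint at high miRNA levels, but one array cannot separate medium from low. Families with elevated targets are not measurably scarcer than those with unmoved targets, and the elevation may stem from the genes, whose 3′UTRs tend to be long and low in GC.

To assign the grades, retain detected genes and seed families with more than 50 detected targets. Take all detected predicted targets as your reference. Apply one-sided Wilcoxon and Welch tests for reduced log expression, each at p < 0.1. Next, divide each family's target count below the reference median by its count above, and select about as many top ratios as the tests selected. Any two of these three criteria make a candidate.

Accuracy is modest and less certain in a hamster line, so verify by RT-PCR. Assay families with depressed, unmoved and elevated targets, and judge each outer group against the unmoved one separately.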